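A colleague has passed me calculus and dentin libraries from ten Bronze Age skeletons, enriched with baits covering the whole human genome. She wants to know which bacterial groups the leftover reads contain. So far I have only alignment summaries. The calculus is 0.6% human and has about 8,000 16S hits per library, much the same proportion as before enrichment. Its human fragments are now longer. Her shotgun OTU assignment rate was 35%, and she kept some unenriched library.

Those summaries look reassuring, but none tells me how many hits will become OTU assignments. Capture can remove about half of that yield in calculus even when there is hardly any human DNA and the 16S share is unchanged. Longer human fragments are no reason to expect better.

So my forecast needs three terms: the captured 16S count, the shotgun assignment rate, and the ratio r of captured to shotgun rates. Taking r as 0.5 gives 8,000 × 0.35 × 0.5 = 1,400 assigned reads. Leaving r out would have had me promising 2,800. For dentin I'll use its own counts and rate with r between 0.15 and 0.3, and warn her that there may be too little to profile.

If she wants the full 2,800 from calculus, we should allow twice the sequencing.

I don't want to lean too hard on a borrowed ratio, since the evidence covers few individuals and only one capture protocol. Her spare material lets me measure it. I'll sequence four libraries in both states, keeping trimming, alignment, database, and OTU settings identical. The 16S proportion and the assignment rate get separate columns, so that one can't hide a change in the other.

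Before any top-up, I'll look at duplicates, which can climb something like fiftyfold with capture. An exhausted library won't repay deeper sequencing. Wherever assignment has slipped, I'll screen the unassigned hits for host sequence, low complexity, and chimeras. Loose alignment might admit material that OTU picking refuses, although that explanation is untested.

Then I'll pick a rarefaction depth from the reads actually assigned and subsample both members of each pair to it. I expect their phyla to agree fairly well despite the smaller yield. I'll hold off merging enriched and shotgun results for lower ranks, diversity, or function until I have checked each separately.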